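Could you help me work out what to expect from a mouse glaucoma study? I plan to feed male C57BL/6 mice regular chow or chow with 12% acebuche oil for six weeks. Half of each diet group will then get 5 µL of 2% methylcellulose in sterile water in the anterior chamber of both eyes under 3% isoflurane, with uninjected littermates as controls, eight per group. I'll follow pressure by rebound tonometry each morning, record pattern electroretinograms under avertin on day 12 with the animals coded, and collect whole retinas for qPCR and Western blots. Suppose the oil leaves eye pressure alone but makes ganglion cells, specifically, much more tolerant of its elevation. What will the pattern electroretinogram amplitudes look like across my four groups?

Methylcellulose is viscous and slows aqueous drainage, which raises pressure and stresses ganglion cell axons at the optic nerve head. The pattern electroretinogram comes mainly from those cells, but it depends on input from photoreceptors and bipolar cells. If the injection injured the whole retina, protecting ganglion cells alone would therefore not rescue the signal.

Injury on that scale generally takes pressure high enough to cut off retinal blood flow for tens of minutes or more. Although 5 µL is a large volume for a mouse eye, the injection spike should be brief, and the sustained pressure, roughly 25–40 mmHg, is well below the ischaemic range. The gel itself stays at the front of the eye. Over twelve days, the deficit should lie mainly in the ganglion cells, where your oil acts.

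I would expect the two uninjected groups to have the largest amplitudes and to resemble each other, since there is no pressure stress for the oil to relieve. Injected mice on regular chow should have the smallest, at a rough guess half to two-thirds of control. Injected mice on acebuche oil should sit well above them, close to or slightly below the uninjected groups, even though tonometry shows the same pressure rise on both diets. With the two eyes averaged for each mouse, that pattern is a diet-by-injection interaction.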